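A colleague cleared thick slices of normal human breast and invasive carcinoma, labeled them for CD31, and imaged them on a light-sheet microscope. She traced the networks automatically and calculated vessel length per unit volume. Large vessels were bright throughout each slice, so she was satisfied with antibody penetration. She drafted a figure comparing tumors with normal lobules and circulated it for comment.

Bright large vessels do not establish capillary detection. In normal lobules, most capillaries can be CD36-positive yet show neither CD31 nor von Willebrand factor, while carcinoma vessels mainly show CD31 without CD36. Her tracing may therefore shorten the normal network selectively. Reports are mixed, so she should check by co-labeling both tissues for CD36 and CD31. After excluding adipocytes, she should validate CD36-only branches by their laminin sheaths and connections to CD31-positive vessels. She should then trace every vessel carrying either marker once and recalculate length per volume.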